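How much activity remains after something is shut down? In engineered E. coli, T7 promoters go on expressing even when repressor is saturating, possibly because polymerase slips in just after DNA replication. Stronger promoters leak more, so models with one common background exaggerate repression.

Deletions can mislead too. E. coli lacking an enzyme that supplies a surface sugar still loses potassium almost normally when exposed to colicin N, an antibacterial protein that needs that sugar. A little receptor possibly survives. Both interventions look absolute on paper, yet leave enough function to matter.

**Worked case**

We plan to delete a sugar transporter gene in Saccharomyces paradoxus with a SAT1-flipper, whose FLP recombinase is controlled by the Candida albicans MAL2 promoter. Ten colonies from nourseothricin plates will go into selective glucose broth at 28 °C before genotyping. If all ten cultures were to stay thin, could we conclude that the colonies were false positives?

That inference requires a repressed gene to be silent. Glucose corresponds to the saturating repressor, and a trace of FLP to the leftover receptor: little is needed, since one excision removes resistance for good. Correct clones could then look like failures.

In the related S. cerevisiae, this promoter does leak, and cassette-bearing cells grow poorly in nourseothricin broth, probably through excision, although they grow on selective agar. For S. paradoxus this is only a suspicion, but it prevents the conclusion.

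To settle it, test both cassette junctions by PCR, and compare confirmed clones on agar and in broth at the same dose. Growth on agar alone would point to the same problem. Meanwhile, maintain them on YPD plates, trying 10 and 75 µg/mL nourseothricin and keeping a dose that stops the untransformed parent.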